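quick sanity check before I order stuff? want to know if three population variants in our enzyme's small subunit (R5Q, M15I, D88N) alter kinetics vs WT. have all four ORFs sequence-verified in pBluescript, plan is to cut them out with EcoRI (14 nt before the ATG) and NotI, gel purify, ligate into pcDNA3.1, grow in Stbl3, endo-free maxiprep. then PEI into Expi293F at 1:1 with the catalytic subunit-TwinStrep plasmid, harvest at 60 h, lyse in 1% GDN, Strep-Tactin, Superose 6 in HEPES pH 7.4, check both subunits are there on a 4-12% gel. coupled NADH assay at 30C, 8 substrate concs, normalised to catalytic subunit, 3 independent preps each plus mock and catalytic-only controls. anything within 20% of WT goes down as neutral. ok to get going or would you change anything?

What I want to know is whether the protein in the cuvette carries each substitution and is otherwise identical to WT. The cloning looks fine, provided the vector is pcDNA3.1(+) and neither site cuts internally. Endogenous small subunit could join the tagged catalytic subunit, but your catalytic-only control should reveal that. GDN is mild, and size exclusion followed by a gel should catch gross dissociation.

Translation gives me more pause. Cutting with EcoRI carries over the 14 nucleotides before the ATG, and pcDNA3.1 supplies no Kozak sequence for your insert. You haven't said what those bases are, and a verified ORF tells me nothing about initiation strength. If the context is weak, some ribosomes will scan past the first ATG. M15I tells me there is another in-frame ATG just downstream, where they could start and make a subunit lacking fourteen residues.

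That would affect the constructs unequally. WT and D88N would be mixtures of long and short forms. The short form from R5Q would lack the substituted residue altogether and be identical to short WT, pulling that variant towards neutral. M15I removes the second start, so it could differ from WT simply because it makes only the long form. If the short form assembles, it will come through both columns, and a difference of roughly 1.5 kDa could easily pass as one band on a 4-12% gel. Normalising to catalytic subunit would not correct this, and independent preps would reproduce it faithfully.

I would make two changes before ordering. First, read the bases before the ATG and, unless they already form a strong Kozak context, put GCCACC directly before it in all four constructs, leaving codon two unchanged. Second, check the purified small subunits by intact mass, confirming that they are predominantly full length before calling anything neutral. I can't tell whether the second start is used here, but I am fairly confident the risk justifies a few primers against a 20% threshold.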